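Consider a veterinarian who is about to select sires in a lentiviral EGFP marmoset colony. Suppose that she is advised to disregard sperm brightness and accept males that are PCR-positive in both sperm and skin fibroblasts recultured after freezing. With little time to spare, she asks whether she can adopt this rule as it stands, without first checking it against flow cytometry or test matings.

She can, because this is the very system in which the rule is established. Flow cytometry would be a poor check on it. About a third of the sperm from a non-carrier with a transgenic littermate can register as fluorescent after careful gating, although his sperm DNA is negative. A founder can register below a tenth and still transmit. Sperm PCR tells these males apart, and it does so regardless of the unresolved source of the false signal.

What she must keep are the controls that belong to the assays. Each sperm PCR needs a host-gene reaction, wild-type DNA and diluted carrier DNA. The fibroblasts must be cultured, frozen, thawed and grown again for no fewer than 5 days before transgene PCR with a beta-actin control. She cannot save time by substituting blood or untreated skin, where a transgenic littermate's cells routinely make a non-carrier positive.

Rare transmission by a male with PCR-negative sperm has not been ruled out, but that is no reason to choose him. She should adopt the rule now and pair the males that pass both tests.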